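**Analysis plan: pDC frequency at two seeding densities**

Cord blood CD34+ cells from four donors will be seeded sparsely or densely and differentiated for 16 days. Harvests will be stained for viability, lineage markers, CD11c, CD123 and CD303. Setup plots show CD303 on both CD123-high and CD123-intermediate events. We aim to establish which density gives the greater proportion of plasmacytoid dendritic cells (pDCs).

Most analysts would block routinely and count everything above a fluorescence-minus-one threshold. However, that control cannot expose nonspecific antibody capture, which may persist on intermediate cells, probably via CD64.

We will therefore preincubate with human IgG and TruStain FcX together (initially 2.5 µL each in 50 µL, 15 minutes, room temperature) and stain without washing. Since this approach rests on one protocol, split samples will check that it suppresses intermediate staining relative to routine blocking while preserving CD123-high staining. Densities will be compared using only CD123-high cells retaining CD303.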